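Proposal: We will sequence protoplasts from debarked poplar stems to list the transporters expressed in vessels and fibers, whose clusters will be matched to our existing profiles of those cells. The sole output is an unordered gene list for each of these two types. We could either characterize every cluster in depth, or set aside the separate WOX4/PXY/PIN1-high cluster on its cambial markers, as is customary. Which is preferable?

Review: The second option disposes of a population on the strength of three genes, and markers can select cell types beyond those they were validated for. In peeled stems, that cluster may be ray parenchyma, even when in situ signal looks cambial. Reports conflict, so anyone rooting a trajectory there should first check it against microdissected ray, vessel and fiber transcriptomes, or risk starting from an endpoint.

To do harm, however, the mistaken name must feed into a conclusion. Here no direction is inferred, and vessels and fibers are identified independently. Whether the cluster is cambium or ray, it belongs in neither list, and both lists come out the same. Take the second option: set it aside and compile the transporters from the two clusters of interest.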